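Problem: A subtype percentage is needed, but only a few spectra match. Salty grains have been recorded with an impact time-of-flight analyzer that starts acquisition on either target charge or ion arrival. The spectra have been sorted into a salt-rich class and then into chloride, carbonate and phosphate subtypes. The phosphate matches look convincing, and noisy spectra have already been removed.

A recording started by an arriving ion omits that ion and everything lighter. For salty grains this usually removes Na⁺, a defining line of the class. Chloride and carbonate grains remain recognizable by their clusters, but phosphate grains can drop out. Noise screening cannot bring them back.

Remedy: Read the trigger modes from metadata or the early lines, and tabulate them by subtype. Find f, the impact-triggered share of the class. The chance of all k phosphate spectra being impact-triggered is f^k; use the binomial tail if only most are.

If the association is strong, divide impact-triggered phosphate spectra by impact-triggered salt-rich spectra, and give an exact binomial interval. Recount subtype ratios in that subset too. With f near a third, expect the phosphate share to roughly triple. Keep the unrestricted share as a low estimate.

Verification: This explanation has not been directly tested. Crop complete spectra just after Na⁺ and reclassify them. If all subtypes survive equally well, restriction is unnecessary. It overcorrects if phosphate grains trigger on impact more readily.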